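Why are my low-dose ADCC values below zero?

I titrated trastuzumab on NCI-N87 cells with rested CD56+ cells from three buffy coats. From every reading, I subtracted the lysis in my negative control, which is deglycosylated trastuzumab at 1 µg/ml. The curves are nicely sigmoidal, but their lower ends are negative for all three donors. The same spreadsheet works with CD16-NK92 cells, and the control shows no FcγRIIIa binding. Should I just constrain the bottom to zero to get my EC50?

Don't constrain it yet. Your control is probably killing targets, and you are subtracting that killing from wells with almost no antibody.

NK cells from blood are far more responsive than NK92 cells. With them, deglycosylated trastuzumab can behave like an antibody about 200 times less potent, delivering something like 40% of the parent's lysis at the dose you chose.

To check, compare the control with effectors plus targets alone. Calculate 100 × (sample − spontaneous release)/(maximum − spontaneous release) for all wells, then subtract only that antibody-free value. Your lower plateaus should return to about zero.

Next time, dilute both antibodies side by side for each donor, tenfold from 1,000 down to 0.0001 ng/ml. The control counts as silent only where it overlaps the antibody-free wells. If it is still rising at the top, quote its lysis there and its dose shift at matched lysis, since an EC50 would be approximate.

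CD16 blockade will help establish whether the residual killing is Fc-dependent. Check the digestion too, as about 0.5% glycosylated carryover could produce that shift.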